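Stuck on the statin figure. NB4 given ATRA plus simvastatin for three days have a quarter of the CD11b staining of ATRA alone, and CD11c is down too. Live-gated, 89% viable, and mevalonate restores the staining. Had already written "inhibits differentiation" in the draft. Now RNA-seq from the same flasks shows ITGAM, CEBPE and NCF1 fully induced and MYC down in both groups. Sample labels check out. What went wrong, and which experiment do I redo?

Probably nothing went wrong, and I wouldn't redo either experiment. The RNA-seq says the differentiation program is running, while flow says less integrin is detectable at the surface. Both can be true, and the mevalonate rescue argues that the effect is on-target. It's the sentence in the draft that needs changing.

My best bet is impaired trafficking. Simvastatin depletes geranylgeranyl pyrophosphate (GGPP), which Rab and Rho proteins need to associate with membranes. Next would be reduced integrin synthesis or stability, followed by a cholesterol-dependent change in surface display. CD11b and CD11c both need CD18 to reach the surface, so they aren't independent evidence of maturation. Check ITGB2 and the wider granulocytic signature in your RNA-seq today.

The experiment to add is surface versus total CD11b. Set up vehicle, ATRA, ATRA plus simvastatin, and the mevalonate rescue, in three independent runs. On day three, stain intact and permeabilized aliquots for CD11b and CD18, using activation-insensitive clones that tolerate fixation. Normal total protein with low surface staining indicates intracellular retention, which microscopy can confirm. Low total protein points to translation or degradation. Keep pellets for a blot in case the intracellular stain is ambiguous.

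In the same runs, add back 10 µM GGPP. Rescue would implicate geranylgeranylation, and a blot for unprenylated Rap1A will confirm that your statin dose impairs it. If GGPP restores prenylation but not staining, try farnesyl pyrophosphate or cholesterol. Make cytospins too. Lobulated nuclei would support maturation, and a statin may well spare them, but round ones wouldn't overrule the transcripts, since lobulation can itself depend on prenylation. Don't let NBT or burst decide the question, because the oxidase needs prenylated Rac and could fail in mature cells.

Transcripts alone don't establish functional maturity, so add an arm with simvastatin washed out at 24 hours and ATRA restored, alongside a washed ATRA control. Surface CD11b and burst on day three would show that the cells can become functional, though the timing may need adjusting for a statin in NB4.

For now, I'd write, "Simvastatin reduces surface CD11b and CD11c in a mevalonate-reversible manner without preventing ATRA-induced expression of key differentiation genes." Show the flow and RNA-seq side by side, and hold the word "trafficking" until you've located the protein.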